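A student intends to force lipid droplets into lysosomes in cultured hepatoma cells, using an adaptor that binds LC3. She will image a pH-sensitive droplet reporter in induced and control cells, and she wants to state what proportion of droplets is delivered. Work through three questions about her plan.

1. Counting acidic droplets is standard, but overlooks delivered droplets that fail the cutoff or leave. Why does that matter here?

Tethering in HepG2 cells lowers lysosomal acidity signals and drives triglyceride export. If her reporter misses cargo, as she should expect, she will underestimate delivery.

2. What should she measure?

She needs the fraction of fully LAMP1-enclosed droplets passing her cutoff in each condition, plus triglyceride in cells and medium.

3. What should she report?

She should give the acidified fraction and export, and try counting by enclosure if many enclosed droplets fail.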